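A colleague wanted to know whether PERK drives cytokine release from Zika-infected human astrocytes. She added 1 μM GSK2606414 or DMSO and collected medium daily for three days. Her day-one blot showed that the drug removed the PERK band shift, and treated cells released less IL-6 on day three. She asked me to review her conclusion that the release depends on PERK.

Late cytokine readings arise from everything the drug has changed by then. In Zika-infected A549 cells, it spares IRE1α phosphorylation at 24 hours but partly suppresses it at 48 and 72, and titration has not separated this from PERK inhibition. Evidence is limited to that line, so she should check her astrocytes. On every collection day, she should blot PERK, phospho-IRE1α and total IRE1α, comparing phospho/total ratios between drug and DMSO. ATF4 and spliced XBP1 cannot substitute, since they can fade while the sensors remain phosphorylated. If both sensors respond, she should test her conclusion by depleting PERK.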